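# Measuring acyl transfer when the product turns up as free fatty acid

## Released ricinoleate misses the acyl-CoA fraction

In a crude membrane assay, a preferred substrate looks barely used when its product ends up in the discarded phase. This happens when Arabidopsis LPCAT2, a lysophosphatidylcholine acyltransferase, runs in reverse in yeast microsomes, moving labelled acyl groups from phosphatidylcholine (PC) to CoA. Oleate is recovered mainly as acyl-CoA, but nearly all released ricinoleate, a hydroxy fatty acid, appears as free acid, even with unlabelled oleoyl-CoA added as a trap. Other plant LPCATs appear to give the same split.

On extraction, free acid enters the chloroform, while acyl-CoA stays with the aqueous phase and denatured protein. Counting only acyl-CoA therefore inverts the selectivity. Ricinoleate actually leaves PC three to six times faster than oleate, depending on the LPCAT.

The likely reason is that ricinoleoyl-CoA forms and yeast thioesterases then cleave it. Without albumin, the microsomes hydrolyse it about five times faster than oleoyl-CoA, and abundant albumin slows only oleoyl-CoA hydrolysis appreciably. The CoA scavenger dithionitrobenzoic acid (DTNB) cuts both products to traces, suggesting that release needs CoA. However, DTNB also reacts with protein thiols, so some direct release by a phospholipase remains possible.

## Count both extraction phases

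Measure the release of each acyl group as acyl-CoA plus free acid. This captures both products whichever route forms them. Include empty-vector microsomes to gauge background release.

Workable conditions are 9 nmol total sn-2-labelled PC, delivered in benzene to freeze-dried microsomes (43 µg protein) lacking the host LPCAT. Incubate with 200 nmol CoA, 1 mg albumin and 10 nmol oleoyl-CoA in 100 µl phosphate buffer, pH 7.2, for an hour at 30 °C.

Extract with acetic acid and chloroform/methanol. Separate the chloroform phase by thin-layer chromatography and count each free acid. Wash the aqueous phase and protein with chloroform, then saponify, acidify, extract, separate and count their fatty acids.

## When acyl-CoA alone is enough

Oleate, linoleate and linolenate are recovered as acyl-CoA, so the usual readout is workable for them, though complete recovery isn't established. Nor is it established how other hosts, purified enzymes or other unusual fatty acids behave.

In those cases, assay an equimolar mixture of labelled test PC and labelled oleoyl-PC. Compare the ratio of test acyl group to oleate in acyl-CoA alone with that in acyl-CoA plus free acid, subtracting a control without LPCAT. A clear difference means that acyl-CoA alone misreports selectivity.

For ricinoleate in yeast microsomes, skip that comparison. Count both phases from the start, and expect only traces of intact ricinoleoyl-CoA.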